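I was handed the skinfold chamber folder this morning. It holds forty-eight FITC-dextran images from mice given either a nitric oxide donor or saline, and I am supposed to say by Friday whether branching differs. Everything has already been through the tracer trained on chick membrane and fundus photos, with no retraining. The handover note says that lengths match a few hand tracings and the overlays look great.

Matching lengths don't reassure me. This tracer can draw a web inside one fat vessel and count forks repeatedly, adding hardly any length. Counts might be tenfold high, though that estimate is shaky. Our drug dilates vessels, so it could fake branching.

I'll start with the fattest vessels in both arms, settle the capillary rule, and mark junctions before opening overlays. Then I'll zoom in, looking for one centerline and one marker per fork, and compare automated/manual between arms. If false junctions are widespread or lopsided, I'll count by hand.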